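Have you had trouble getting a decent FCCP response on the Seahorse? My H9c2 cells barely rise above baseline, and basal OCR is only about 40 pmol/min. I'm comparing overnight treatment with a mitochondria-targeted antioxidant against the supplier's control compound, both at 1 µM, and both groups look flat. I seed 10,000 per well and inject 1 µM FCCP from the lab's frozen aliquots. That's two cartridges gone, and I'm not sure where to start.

I'd first suspect the treatments, including the control. If these are triphenylphosphonium compounds, such as MitoQ and decyl-TPP, both accumulate in mitochondria and can uncouple or inhibit respiration at 1 µM overnight. You need vehicle-only wells to see that.

These are the causes I'd consider, in order:

1. Both compounds are impairing respiration. Healthy vehicle wells would confirm this, and a weak oligomycin response in treated wells would suggest they're already uncoupled. Try 50, 100 and 250 nM, and use a dose at which the control matches vehicle.

2. The FCCP dose is wrong or the aliquots have deteriorated. Too little and too much can both look flat. Titrate fresh stock from 0.25 to 4 µM, and check that your 1 µM is the final well concentration, which usually means 10 µM in the port.

3. The medium is limiting. Use Seahorse DMEM at pH 7.4 with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, since missing pyruvate can blunt the response.

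4. The cells are sparse or past their best. On a 96-well plate, 40 pmol/min is lowish but should still show a rise. Try 20,000 low-passage cells per well, aiming for 80 to 90% confluence, and check for losses after washing.

Assuming you have 96 wells, one cartridge can separate these. Give half the plate to vehicle-treated cells at both densities for the fresh FCCP titration, including a few wells with the old stock. Use the rest for both compounds at 100 nM and 1 µM, with matched vehicle wells. Inject 1.5 µM oligomycin, two successive FCCP doses to cover more concentrations, then 0.5 µM each of rotenone and antimycin A.

If vehicle wells stay flat, try FCCP without oligomycin, which can suppress maximal respiration, then thaw a new vial.

Before running anything, reopen your old traces. If OCR fell with oligomycin and returned to baseline with FCCP, your FCCP has at least some activity.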